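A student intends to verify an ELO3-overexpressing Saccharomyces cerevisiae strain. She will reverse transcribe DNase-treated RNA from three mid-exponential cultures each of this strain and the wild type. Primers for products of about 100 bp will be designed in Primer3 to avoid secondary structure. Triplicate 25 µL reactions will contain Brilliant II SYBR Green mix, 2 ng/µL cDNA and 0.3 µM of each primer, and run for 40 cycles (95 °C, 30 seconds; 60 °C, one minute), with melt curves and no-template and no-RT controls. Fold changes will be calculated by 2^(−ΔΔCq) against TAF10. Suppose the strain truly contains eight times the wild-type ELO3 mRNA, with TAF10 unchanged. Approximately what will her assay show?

Let's begin with the ideal case. Eight times as much template is three doublings, so ELO3 crosses the threshold three cycles earlier in the overexpressor, while TAF10 stays put. Now we ask whether anything fails to cancel between the strains.

The calculation assumes perfect doubling, which she has not measured, and an efficiency error sounds as though it should compound over the whole run. But we compare ELO3 with ELO3, using the same primers and product, so the cycles that both samples need cancel. Only the gap between them carries the error. At 95% efficiency, the gap is ln 8 divided by ln 1.95, or 3.11 cycles, which she would report as about 8.7-fold. At 90%, it is 3.24 cycles, or about 9.4-fold. Even a poor 80% gives about 11.6-fold. Short products, designed primers and a full minute at 60 °C make roughly 90 to 100% a reasonable expectation. TAF10 efficiency hardly matters, because equal cDNA inputs give it nearly the same Cq in both strains.

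What else differs between our samples? The overexpressor may carry extra ELO3 DNA copies, particularly if it uses a plasmid, and that contamination would not cancel. However, the RNA is DNase-treated, and the no-RT controls would expose it. A no-RT signal five cycles later than the sample would contribute only about 3%. Reverse transcription yield may differ between ELO3 and TAF10, but that bias should be the same in both strains and drop out.

We therefore expect a ΔΔCq near −3 and about eightfold overexpression, roughly seven- to tenfold with ordinary scatter and a slight upward bias if efficiency is below 100%. Her assay should verify the strain as planned.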